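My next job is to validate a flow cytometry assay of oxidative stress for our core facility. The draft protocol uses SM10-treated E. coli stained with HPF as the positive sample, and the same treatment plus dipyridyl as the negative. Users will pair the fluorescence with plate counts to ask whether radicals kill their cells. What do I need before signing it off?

That negative could be my brightest tube. In at least one E. coli strain in aerated rich broth, dipyridyl boosts SM10's HPF signal, DNA breakage and lethality. Alone it neither brightens cells nor lowers counts, so checking it alone would falsely reassure me.

Since the direction isn't consistent between labs or compounds, I'll test our strain. I need three independent cultures, each given solvent or SM10 with 0, 250 and 500 µM dipyridyl, plus no-dye tubes, and I'll plate every condition. Extra killing or an undiminished signal disqualifies the chelator. Users shouldn't interpret failed rescue unless their signal drops to the solvent level.

They also need to know that brightness doesn't establish cause. SM10 kills about equally well without oxygen, although most HPF signal vanishes. I'll check that here using anaerobic starters, argon-purged broth in sealed vials and an obligate aerobe as a no-growth control.

I'm removing dipyridyl as the default negative and requiring a chelator-free aerobic and anaerobic comparison for any claim about killing.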